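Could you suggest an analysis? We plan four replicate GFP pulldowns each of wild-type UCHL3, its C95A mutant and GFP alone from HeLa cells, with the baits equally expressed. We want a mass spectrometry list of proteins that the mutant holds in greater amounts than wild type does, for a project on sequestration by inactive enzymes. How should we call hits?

Unequal bait would be the usual worry, but yours is matched. The natural choice is a cutoff on mutant over wild type, and any such gate misleads if some of the things sought lack the property it demands. Screening engineered cells for extra CRY1, a self-repressing clock protein, can reject working clones in this way.

In a substrate hunt, that would matter: C95A can lose proteins that wild type binds, probably because free ubiquitin blocks its active site, so wild-type-only binders remain candidates. Those losses may well occur in your tubes too. But you are asking what the mutant holds in excess, and a protein it has lost cannot belong on that list.

Use the ordinary comparison. Take proteins enriched with the mutant over GFP alone, normalise to recovered bait, and keep those at least twofold higher with mutant than wild type, at a 5% false discovery rate.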